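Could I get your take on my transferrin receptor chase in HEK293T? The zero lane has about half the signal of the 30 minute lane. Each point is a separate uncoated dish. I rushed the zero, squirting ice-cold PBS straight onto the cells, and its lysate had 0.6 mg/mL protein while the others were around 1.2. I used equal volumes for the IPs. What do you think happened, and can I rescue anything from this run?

You most likely washed about half the cells off the zero dish. HEK293T cells attach weakly to uncoated plastic, and a jet of cold PBS readily lifts them. Half the protein concentration in an equal IP volume predicts half the signal, which is just what you saw.

The run is probably usable as a preliminary result:

1. Divide each background-subtracted band by the amount of protein that went into its IP. This doubles the zero and brings it about level with 30 minutes, as expected for a long-lived receptor. It assumes equal lysis volumes, antibody in excess and an unsaturated exposure.
2. If you have lysate left, measure TCA-precipitable counts. Similar counts per microgram across samples support simple cell loss, and you can then repeat the IPs with equal protein.
3. If you are following maturation, express the mature or Endo H-resistant form as a fraction of total receptor in each lane. That ratio does not depend on how many cells you recovered.
4. If you are measuring turnover, fit with and without the corrected zero. Agreement means the damaged sample is not driving your conclusion, but do report the correction.

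Next time, coat the dishes with 0.1 mg/mL poly-D-lysine and label at 70 to 80% confluence. Add every solution slowly down the wall, and glance at the monolayer before lysis. Alternatively, collect the cells in their cold PBS and pellet them at 300 to 500 g for 5 minutes at every time point, so that detached cells are kept. Match the IP inputs by protein, and pulse duplicate zero dishes a few minutes after the others so you have time to harvest them calmly.

If the zero still runs low with matched inputs, check whether total incorporated counts rise during the chase. A rise calls for a better wash and excess cold methionine and cysteine, whereas flat counts suggest that your antibody prefers the folded receptor.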